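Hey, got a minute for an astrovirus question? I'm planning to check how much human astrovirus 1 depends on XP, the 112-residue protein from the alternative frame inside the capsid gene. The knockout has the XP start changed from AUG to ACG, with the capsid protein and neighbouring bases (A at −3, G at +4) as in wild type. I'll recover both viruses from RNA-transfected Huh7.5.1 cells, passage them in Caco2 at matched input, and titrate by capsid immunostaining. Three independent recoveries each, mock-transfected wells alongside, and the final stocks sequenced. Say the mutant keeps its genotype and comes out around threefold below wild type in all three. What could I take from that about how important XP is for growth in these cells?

Scanning ribosomes don't strictly need AUG. ACG is one of the better near-cognate starts, especially with A at −3 and G at +4, which is exactly the context you've kept. As a rough estimate, it could initiate at a few percent to a fifth of the AUG rate. Capsid subgenomic RNA is abundant, so your mutant probably still makes some full-length XP. Sequencing won't reveal that, because no reversion is needed.

A consistent threefold drop would therefore suggest that XP contributes to growth, but you couldn't conclude that it is dispensable or only modestly important. The virus might lose just threefold without any XP, or it might depend heavily on XP and manage fairly well on a trickle. Your design can't separate those.

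I'd add a premature stop in the XP frame, silent in capsid and downstream of any plausible restart, ideally also combined with the ACG change. If that falls much further, your start mutant was leaky. If it also drops about threefold, a modest role becomes a fair reading.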